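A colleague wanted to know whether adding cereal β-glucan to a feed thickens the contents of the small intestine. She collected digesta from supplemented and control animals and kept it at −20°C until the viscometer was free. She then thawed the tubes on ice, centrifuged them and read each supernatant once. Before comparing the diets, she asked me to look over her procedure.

This procedure risks a false negative. Freezing and thawing can conceal virtually all the thickening from β-glucan, probably because the polymer aggregates and stays undissolved. She should split each supernatant, heat one half in a sealed tube at 80°C for 10 minutes, mix and cool it, and read both halves at the same temperature and shear rate. Controls need heating too, since their viscosity can roughly double. She should report both readings and take heated supplemented minus heated control as the diet effect. That measures recoverable thickening, which may differ from viscosity in the animal.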